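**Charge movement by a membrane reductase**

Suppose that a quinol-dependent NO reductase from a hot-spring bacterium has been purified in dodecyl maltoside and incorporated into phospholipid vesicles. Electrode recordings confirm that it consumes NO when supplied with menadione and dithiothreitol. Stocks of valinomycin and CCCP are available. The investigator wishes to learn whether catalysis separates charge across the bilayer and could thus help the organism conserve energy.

An electrogenic enzyme builds a gradient that can slow its own turnover. The respiratory control ratio, RCR = uncoupled rate / coupled rate, measures this restraint. Although it is customary to uncouple with valinomycin followed by CCCP, valinomycin may inhibit the reductase itself and conceal the stimulation throughout both additions.

Because susceptibility is poorly charted, begin in detergent, where gradients cannot exist. Using the intended donor and doses, divide the rate with each ionophore, and with the pair, by the rate with solvent. Select a protonophore giving a quotient close to 1 and apply it alone to fresh vesicles. About 10 µM CCCP is a suitable starting point.

Let separate coupled and uncoupled reactions run to completion, and draw tangents at an identical NO concentration near the activity peak, typically 5–10 µM. Above roughly 20 µM, NO may inhibit the uncoupled sample disproportionately.

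A repeatable RCR near 2 supports charge separation, though not necessarily pumping, once a second donor and a non-electrogenic control enzyme exclude donor effects. Values near 1 call for direct measurement of membrane potential.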